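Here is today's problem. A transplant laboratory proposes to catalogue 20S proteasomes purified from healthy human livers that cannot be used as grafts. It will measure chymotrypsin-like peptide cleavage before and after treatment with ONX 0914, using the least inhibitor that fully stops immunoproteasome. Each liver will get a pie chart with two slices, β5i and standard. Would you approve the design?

Notice the organ. Liver can be rich in intermediate proteasomes, and the purified β1–β2–β5i type needs more ONX 0914 to shut down than immunoproteasome does. If some of its activity survives in these preparations, the standard slice will be too big. If β5i is doing that surviving cleavage, β5i itself is being undercounted. So titrate this intermediate alongside standard proteasome, with the same peptide. Where the proposed dose proves too weak, first try more, within the range that spares standard β5. Approve the design only with that check included.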